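Tests that rely on one process go blind together when it fails. Two stains for broken DNA, for example, depend on the same cellular alarm pathway. In certain mutants both signals disappear while breaks remain, possibly because the alarm is faulty. Measuring the broken DNA physically bypasses that pathway and reveals the damage.

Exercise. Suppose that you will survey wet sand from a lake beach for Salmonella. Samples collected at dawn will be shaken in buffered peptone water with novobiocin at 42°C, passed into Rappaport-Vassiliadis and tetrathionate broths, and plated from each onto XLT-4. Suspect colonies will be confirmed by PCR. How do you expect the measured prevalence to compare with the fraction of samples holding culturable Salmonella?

Solution. Both routes have a single prerequisite, so their errors may coincide. Growth in selective broth corresponds to the alarm pathway, and a blank plate to a vanished stain. PCR guards against false positives, so any bias should be downward.

In surface water, both broths can miss Salmonella that grows straight from the pre-enrichment, possibly because stressed cells cannot tolerate them. Whether sand behaves similarly needs checking. Keep the broths, streak every pre-enrichment directly onto XLT-4, and read after 24 and 48 hours at 37°C before scoring anything negative. Divide the confirmed positives missed by both broths by all positives. Treat this as a minimum loss, since competitors may hide colonies on direct plates.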